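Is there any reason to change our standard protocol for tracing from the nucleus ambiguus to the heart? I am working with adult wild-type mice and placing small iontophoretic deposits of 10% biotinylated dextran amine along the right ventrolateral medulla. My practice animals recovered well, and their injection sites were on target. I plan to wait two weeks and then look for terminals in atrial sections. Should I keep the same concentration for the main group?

Best answer: Yes, keep it. The special reason to dilute at this site applies to AAV, which has been reported to cause sudden toxicity two to three weeks after injection despite good early recovery. You are injecting a dextran tracer with no viral vector, so that concern gives you no reason to weaken it, and doing so could cost you labeled terminals. Ten percent is a conventional concentration. Continue with routine welfare checks, perfuse on schedule, detect the tracer with streptavidin, and verify placement in each brainstem.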